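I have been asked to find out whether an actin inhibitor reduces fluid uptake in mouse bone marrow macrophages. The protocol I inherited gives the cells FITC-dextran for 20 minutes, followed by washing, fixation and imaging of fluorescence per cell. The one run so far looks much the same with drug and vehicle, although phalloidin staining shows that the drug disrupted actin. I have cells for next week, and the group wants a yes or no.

I should measure entry with a 1-minute pulse and measure efflux separately before I answer. Fluorescence is what entered minus what left, and fluid can leave quickly. Drosophila S2R+ cells can shed roughly 40% of a dextran load in 5 minutes. In those cells, Latrunculin A cuts entry by more than half but also slows exit, so treated cells catch up during longer pulses. Our phalloidin images cannot rule that out here. The evidence comes from one cell line and is thin, so I need to establish the timing in macrophages.

First, I will pulse with 1–2 mg/mL dextran for 1 minute, timing each dish individually. If the signal is dim, I will improve detection or use more dextran, because extra time would bring the bias back.

Second, I will add pulses of 3, 5 and 10 minutes. Every dish gets 30 minutes of drug or vehicle, including its pulse.

Third, I will load untreated cells for about 2 hours, wash them, and chase without dextran in drug or vehicle. I will measure the fraction remaining, sampling densely over the first 5 minutes.

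Fourth, I will estimate the efflux constant k from the initial fractional loss per minute. Signal stays within about 10% of true entry only for pulses shorter than 0.2/k, so I may need to shorten mine. Long loading fills slowly emptying compartments and can underestimate early recycling, so I will also check that control uptake is roughly linear around my shortest pulse.

In both assays, I will add 30 mM ammonium chloride after fixation, since acid quenching of FITC looks like dextran loss.

Finally, I will plot the treated-to-control ratio against pulse length. An early deficit that fades, together with slower efflux, would mean that both directions are inhibited. If uptake stays linear or efflux is unaffected, our longer pulse remains usable. For now, I can report only unchanged net accumulation.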